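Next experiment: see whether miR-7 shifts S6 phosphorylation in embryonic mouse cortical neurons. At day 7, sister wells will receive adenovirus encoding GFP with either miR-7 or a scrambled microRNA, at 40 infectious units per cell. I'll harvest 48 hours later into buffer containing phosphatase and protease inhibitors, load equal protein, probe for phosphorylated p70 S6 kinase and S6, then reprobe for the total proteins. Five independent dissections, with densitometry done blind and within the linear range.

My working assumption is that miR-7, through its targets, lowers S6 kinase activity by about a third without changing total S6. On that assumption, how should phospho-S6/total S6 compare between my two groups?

S6 phosphorylation reflects a balance between kinases and phosphatases. If S6 kinase activity falls by a third while total S6 stays constant, phospho-S6/total S6 should fall too. Forty-eight hours is reasonable for microRNA expression and target depletion, and the phosphate on S6 turns over much faster than that.

One concern is that the scrambled microRNA could itself lower phosphorylation, shrinking the difference or making miR-7 look like an activator. To erase the effect, it would have to suppress the pathway about as strongly as miR-7 does, and to reverse it, more strongly still. Viral load, GFP expression and competition for microRNA processing machinery are shared between the groups and should largely cancel. That leaves a chance sequence-specific effect of substantial size on this particular pathway, which is possible but unlikely, and nothing here points to it.

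A more realistic consideration is that the blot may show less than the full change in kinase activity. Untransduced cells contribute unchanged S6 to the lysate. If, for illustration, 70% of the signal comes from transduced cells, a one-third reduction in those cells appears as a reduction of about 23%. The GFP will show how broad the coverage is. In addition, RSK can phosphorylate Ser235/236, whereas Ser240/244 reports S6 kinase more faithfully and is the better choice of antibody. These factors can soften the decrease but would not reverse it.

On the stated assumption, phospho-S6/total S6 should be lower with miR-7 than with the scrambled control. The proportional expectation is about 0.67 of control, and a rough practical expectation is 0.7 to 0.8, with total S6 unchanged.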